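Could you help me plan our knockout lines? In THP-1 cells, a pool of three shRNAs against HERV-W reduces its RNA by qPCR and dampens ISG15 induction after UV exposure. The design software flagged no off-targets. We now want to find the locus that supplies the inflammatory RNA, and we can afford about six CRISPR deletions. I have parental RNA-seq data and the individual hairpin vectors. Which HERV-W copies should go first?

First establish that HERV-W is the only family worth searching. It could start the response while others supply most of the RNA. Lowering it may weaken interferon or NF-κB signaling and thereby quiet distant retroviral promoters, which your software cannot predict. Support for such decreases is slim and the mechanism unsettled, but checking costs less than six deletions.

1. From your RNA-seq data, take about five other expressed or UV-inducible families, including some without hairpin matches.
2. Cluster their copies and design primers in conserved regions, making sure none amplifies HERV-W.
3. Measure them beside HERV-W for each individual hairpin, before and after UV, with no-RT controls.
4. Compute 2^(−ΔΔCt) using reference genes and your non-targeting line. Treat any family whose confidence interval allows an important decrease as still in play.

If several families drop, pull down double-stranded RNA, compare each with input, and divide your deletions among expressed loci from the enriched families, keeping a HERV-W locus as a possible initiator. If the others stay level, begin with your most highly expressed HERV-W copies.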